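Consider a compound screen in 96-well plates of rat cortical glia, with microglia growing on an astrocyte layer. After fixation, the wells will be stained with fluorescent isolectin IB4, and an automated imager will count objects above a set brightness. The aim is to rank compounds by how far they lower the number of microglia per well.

An imager counts only what the stain makes visible. In such cultures IB4 brightly labels round microglia and misses ramified ones, so a compound that promotes branching can appear to remove cells. Count totals with Iba1 or CD11b, which label both forms, and reserve IB4 for the round subset. The weak staining was judged by eye, so test your instrument by co-staining untreated and treated wells and counting the Iba1-positive cells that its lectin channel misses. Unless both stains mark the same cells in both conditions, rank the compounds by antibody counts.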